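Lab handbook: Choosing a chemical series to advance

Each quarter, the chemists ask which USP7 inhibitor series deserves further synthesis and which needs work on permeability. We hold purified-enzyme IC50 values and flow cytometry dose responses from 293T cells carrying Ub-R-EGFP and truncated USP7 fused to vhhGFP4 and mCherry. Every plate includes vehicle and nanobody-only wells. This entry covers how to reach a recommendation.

1. Withhold any verdict on permeability. USP7 held by unmodified vhhGFP4 stabilizes the reporter almost fully without catalysis, so a compound can enter cells, block the enzyme and still look inactive.

2. Measure background with a catalytically dead fusion, because the nanobody alone underestimates it. Subtraction will not save the old plates, since almost no window remains.

3. Rebuild the fusion with R35Q in vhhGFP4. This step matters most, because weaker binding restores dependence on catalysis at the cost of only about half the rescue activity. E103Q is the fallback. Never combine them, or you lose the benefit of recruitment.

4. Compare active, dead and enzyme-free versions at matched mCherry, since expression affects brightness. Require a strong active signal, a dim dead fusion and a response to FT671.

5. Treat stable pools with compound dilutions for 16–24 hours, and fit EGFP relative to untreated cells for IC50 values. Counterscreen against a second tethered deubiquitinase to expose nonspecific effects.

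6. Recommend a series from these new curves. Cellular potency can be hundreds of times weaker than biochemical potency, so the ranking may change.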